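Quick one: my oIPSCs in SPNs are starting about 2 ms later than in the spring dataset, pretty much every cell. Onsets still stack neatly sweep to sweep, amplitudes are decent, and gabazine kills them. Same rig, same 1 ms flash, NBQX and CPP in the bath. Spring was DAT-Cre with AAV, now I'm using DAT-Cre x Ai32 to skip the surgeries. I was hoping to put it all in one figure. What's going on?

Most likely it's the switch to Ai32. It probably gives less ChR2 than a good AAV injection, so dopamine axons take longer to reach threshold. With a strong flash, that delay repeats every sweep, shifting mean latency while jitter stays low. Tight onsets and gabazine block with glutamate receptors blocked still fit direct GABA release, and amplitudes can stay decent once the axons fire.

To check, run a light power series in a few cells. If onset moves towards the spring value as you turn it up, slower activation is the likely explanation. Measure power at the objective and bath temperature too, since a dimmer LED or cooler bath also adds delay, and run both datasets through the same onset detection. Compare each cell's jitter (the SD of single-sweep onsets), expecting the groups to overlap.

If jitter rises or failures appear despite strong light, consider an extra synapse and look for labelling outside the dopamine pathway, because Ai32 reports any Cre activity during development. A response that survives TTX (1 µM) plus 4-AP (100 µM) supports a direct connection, though those drugs change latency themselves.

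You can use one figure, but show the groups separately, labelled by expression method. Don't pool latencies, and pool jitter or amplitudes only if they match. If timing is central to your claim, inject two or three DAT-Cre mice and record them interleaved with the Ai32s.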